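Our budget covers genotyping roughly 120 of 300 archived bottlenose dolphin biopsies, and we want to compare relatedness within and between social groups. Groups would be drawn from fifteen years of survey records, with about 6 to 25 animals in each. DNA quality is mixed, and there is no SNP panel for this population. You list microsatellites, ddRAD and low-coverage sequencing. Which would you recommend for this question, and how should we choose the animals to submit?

I'd use ddRAD, provided a pilot shows that enough of your extracts are intact. It needs no existing panel, and a few thousand SNPs will separate first- and second-degree relatives from unrelated pairs much better than microsatellites. Aim for about 20x depth per locus and align to the bottlenose dolphin reference genome.

If much of the DNA is fragmented, low-coverage sequencing at about 2 to 4x is better, analysed from genotype likelihoods in ngsRelate, although it usually costs more. Choose 20 to 30 microsatellites if DNA is very scarce or you need to match older datasets. They can show average differences between groups but classify individual pairs poorly.

I'd choose the animals like this:

1. Define the groups first, using animals seen on at least five to ten days. Check that members were alive at the same time, since fifteen years of turnover can create apparent groups. Look at association in each well-surveyed year too, because pooling could lump two groups that gradually merged and dilute within-group relatedness. If you see that, sample them as separate groups and run the comparison both pooled and split.

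2. Match biopsies to catalogue IDs, and remove duplicates and calves that were dependent throughout the study.

3. Screen the candidates by fluorometry and a gel or TapeStation. For ddRAD, you typically want 200 to 500 ng of mostly high molecular weight DNA. Pilot 12 to 16 samples spanning the quality range.

4. Aim for about 11 groups of 10 animals, taking everyone usable from smaller groups and a few more from the largest. Include groups with overlapping ranges so that you can separate social preference from geography.

5. Within groups, choose randomly among usable samples, stratified by sex, because kin structure often differs between males and females. Don't favour suspected relatives, which would inflate within-group relatedness.

6. Keep about ten places for replicates, reruns and two or three known mother-calf pairs as positive controls.

Spread each group across plates and sequencing runs, or batch effects can look like kinship. When the data arrive, test the difference in relatedness by permuting group labels among individuals of the same sex, since pairs aren't independent.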